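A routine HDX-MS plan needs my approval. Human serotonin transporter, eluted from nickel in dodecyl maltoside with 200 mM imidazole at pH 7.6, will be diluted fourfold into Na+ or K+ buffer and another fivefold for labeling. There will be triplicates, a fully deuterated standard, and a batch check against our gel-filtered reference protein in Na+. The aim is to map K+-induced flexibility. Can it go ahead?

Both arms retain some elution buffer, and the only comparison with clean protein is made in one state. Showing that a substance is harmless in one state says little about the other. If it acts only there, the check passes, the replicates agree, and its whole effect is booked to the variable under study.

This plan leaves 50 mM imidazole during equilibration and 10 mM during labeling. Na+ is precisely where this transporter shows no substantial response to it. In K+, imidazole increases uptake in several places, among them transmembrane segment 10 and segment 12 with the C-terminal helix. Neither a mechanism nor a safe concentration is known. We'd risk overstating flexibility and missing protection.

I can't approve it on the assumption that equal carryover cancels. I'll ask for gel filtration into each ion buffer, with unchanged detergent and lipids, followed by a binding check. If we want to keep dilution for future runs, we need four conditions: both ions, each with and without imidazole at those two carryover concentrations and matched pH. The shift in the K+ minus Na+ difference will measure the bias. Our flexibility map should come from the pair without imidazole.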